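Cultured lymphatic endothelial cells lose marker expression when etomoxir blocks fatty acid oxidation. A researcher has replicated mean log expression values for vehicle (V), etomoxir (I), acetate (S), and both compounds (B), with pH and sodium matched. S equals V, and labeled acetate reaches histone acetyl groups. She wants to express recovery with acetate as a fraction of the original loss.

Etomoxir removes V − I and acetate returns B − I, giving (B − I)/(V − I). Perfect bypass brings B to S, capping recovery near (S − I)/(V − I).

That cap collapses when the supplement itself suppresses markers, as 5 mM acetate can in airway cultures. One would then titrate down and separately test confirmed cytosolic acetyl-CoA depletion.

Here S equals V, so the cap is one. Use the ordinary fraction as it stands. Findings vary among labs, so recheck S in each new system.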